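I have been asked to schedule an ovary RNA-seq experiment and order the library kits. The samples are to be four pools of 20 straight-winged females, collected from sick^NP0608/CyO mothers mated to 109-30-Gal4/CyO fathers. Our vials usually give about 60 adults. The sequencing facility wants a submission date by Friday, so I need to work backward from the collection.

Straight-winged adults appear only when the two non-balancer chromosomes support development together. Here both are *sickie* mutants, because 109-30-Gal4 sits in that gene and does not complement the lethal sick^NP0608. I would have budgeted eight vials assuming one third straight wings, but the real expectation is about zero, and more vials won't fix that.

I'll hold the order and the date. Rare survivors aren't excluded, but I can't plan libraries around them. I'll propose driving *sick* RNAi instead, with the same driver in the controls, and book sequencing once a pilot yields females.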